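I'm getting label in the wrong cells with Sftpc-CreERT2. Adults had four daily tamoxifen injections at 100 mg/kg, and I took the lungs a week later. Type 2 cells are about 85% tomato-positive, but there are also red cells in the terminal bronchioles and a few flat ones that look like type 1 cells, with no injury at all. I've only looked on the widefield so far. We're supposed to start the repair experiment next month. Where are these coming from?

Most likely they express Sftpc themselves. Rare cells at the bronchoalveolar junction coexpress Sftpc and Scgb1a1, and your dose can label them. The flat cells may be widefield blur or real type 1 cells descended from cells that recombined before tamoxifen.

- Take confocal stacks stained for proSP-C, SCGB1A1 and RAGE. Double-positive junctional cells are expected, while real type 1 labeling shows tomato throughout thin, RAGE-positive extensions.
- Examine oil-only Cre/reporter littermates, housed separately. Red cells indicate leak, which a less sensitive reporter such as mTmG reduces.
- If those are clean but bronchiolar label is extensive, try one or two doses at 50 mg/kg, accepting lower coverage.

Rare background needn't delay you. Allow three weeks of washout, since lingering tamoxifen can label cells during repair, and score against matched uninjured lungs.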